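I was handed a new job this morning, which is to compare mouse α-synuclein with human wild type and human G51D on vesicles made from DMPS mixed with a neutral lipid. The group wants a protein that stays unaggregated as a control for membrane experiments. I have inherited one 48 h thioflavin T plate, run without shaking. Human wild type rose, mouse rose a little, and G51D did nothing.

G51D is tempting, but two quiet days don't establish that it stays unaggregated. On pure DMPS it can be silent for roughly 200 h and later exceed the wild-type signal by a factor of 50 or more. The low mouse signal might also be just a first step.

I can't assume those timings hold for another species or lipid mixture, so I need my own long pilot. I'll schedule 600 h, keep everything going for at least 400 h, and let the slowest protein's last transition set the length of future runs. That means azide at 0.01%, nonbinding plastic and a foil seal. I'll lock the gain with human wild type under 1% of range.

I also can't trust a level trace to mean unchanged structure. I'll measure circular dichroism at the start and sacrifice spare wells at 200, 400 and 600 h for spectra and electron microscopy. Any late climb needs β-sheet, visible fibrils and a repeat preparation behind it. I'll recommend a control only for the period I have verified, after checking that it remains soluble.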